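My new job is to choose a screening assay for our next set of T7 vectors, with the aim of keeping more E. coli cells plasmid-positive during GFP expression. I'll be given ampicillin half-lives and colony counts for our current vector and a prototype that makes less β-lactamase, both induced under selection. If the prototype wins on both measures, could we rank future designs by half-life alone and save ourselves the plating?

A quick yes could commit us to optimising something that doesn't cause retention. With superfolder GFP made from pET15b in BL21(DE3) in LB, the weaker marker prolongs ampicillin's life, but its retention benefit is practically the same without any ampicillin. I need to know whether ours behaves that way, and the promised data can't tell me.

I'll request both vectors induced with and without drug, plus uninduced controls. We'll plate six hours after induction and after overnight growth, going earlier if both are overrun. Each vector needs a plate dose that kills the empty host without losing carriers. I'll divide selective by plain counts and work out prototype minus current for each broth.

If that difference drops without ampicillin, selection plays a part, although half-life would still need validating as a predictor. If it holds, drug survival in the expression flask isn't what helps us. Reduced burden might be, but that is unproven, so I won't build a screen around it either.

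I'll order the drug-free comparison and keep direct retention counts as our ranking assay.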